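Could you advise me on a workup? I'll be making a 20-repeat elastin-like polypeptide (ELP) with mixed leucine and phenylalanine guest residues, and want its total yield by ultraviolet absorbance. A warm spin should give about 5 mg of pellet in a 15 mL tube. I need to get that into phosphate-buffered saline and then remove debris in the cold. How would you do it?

Pay attention to the debris removal, since you want a total from whatever is left afterwards. Whenever a cleanup takes some of the target with it, even a perfect measurement comes out low. People counting retinal cells have this trouble, because the edge lost during dissection takes its cells out of the tally. Your equivalent is undissolved polymer in the cold pellet, which would make a good preparation look poor.

With leucine alone, chains this short can remain aggregated well below the temperature at which they came together, especially above about 0.4 mg/mL, although longer chains redissolve. Other groups' experience is mixed, and I can only suspect it for your variant.

I'd keep the warm stage brief, ice the pellet straight away, and add about 14 mL of ice-cold buffer. Bath sonicate on ice for 30 minutes, topping up the ice. Spin a small portion cold and compare pellet and supernatant on a gel. If product remains insoluble, add buffer and sonicate again before spinning the rest.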